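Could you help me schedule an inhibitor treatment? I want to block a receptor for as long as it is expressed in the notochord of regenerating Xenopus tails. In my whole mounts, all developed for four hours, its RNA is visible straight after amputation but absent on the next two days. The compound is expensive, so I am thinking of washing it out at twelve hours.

Hold off on choosing the washout. Healing seals the notochord against staining reagents, so your later tails may still express the receptor. Optimize detection on those tails first. Give them 15 minutes of proteinase K, washes of 10 minutes each in PBS with 0.2% Tween, and around 24 hours in BM Purple plus levamisole, alongside sense controls. This recipe has only qualitative support, so check remaining negatives by hybridizing sections. If specific signal persists on day two, plan dosing through that day, however faint the colour looks.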